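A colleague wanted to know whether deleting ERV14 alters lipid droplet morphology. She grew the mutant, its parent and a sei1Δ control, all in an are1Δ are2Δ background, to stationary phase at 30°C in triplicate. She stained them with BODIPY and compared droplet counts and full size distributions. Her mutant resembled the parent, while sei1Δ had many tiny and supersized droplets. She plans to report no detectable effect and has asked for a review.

Growth at 30°C can conceal defects in yeast that make only steryl esters, because their droplets are so few and small. Those strains need 24 hours at 37°C. Hers lack ARE1 and ARE2, however, so they store triacylglycerol. In such cells seipin defects are strong at either temperature, and warming does not enlarge the droplets. Her clearly abnormal control agrees with this. The experiment is sound as performed, and she should go ahead and report no detectable change in droplet morphology under these conditions.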